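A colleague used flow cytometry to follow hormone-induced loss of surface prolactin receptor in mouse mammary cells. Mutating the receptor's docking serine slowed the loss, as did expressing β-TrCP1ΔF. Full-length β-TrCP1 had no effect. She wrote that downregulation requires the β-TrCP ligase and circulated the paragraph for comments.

The review narrowed her claim to motif dependence. Both interventions disable one site, potentially excluding other partners, and full-length β-TrCP1 may occupy it less persistently. She should knock out both paralogs, add β-TrCP back, and compare normal and mutant prolactin receptors throughout. Her claim stands if knockout reduces downregulation to the mutant's level and add-back restores it. Persistence after siRNA would not establish independence, because residual ligase may suffice. This advice rests on conflicting evidence about HIV-1 Vpu, so her mouse cells need their own test.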